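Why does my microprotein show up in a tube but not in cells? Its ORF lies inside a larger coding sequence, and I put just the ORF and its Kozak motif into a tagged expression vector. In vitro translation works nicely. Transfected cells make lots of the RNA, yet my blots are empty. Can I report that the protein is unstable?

Best answer: This pattern can arise when ribosomes in cells load onto the RNA but scan past your start, because cloning removed upstream sequence that promotes its use. That help can outweigh upstream AUGs with plasmids, weaken with transfected mRNA, and become a disadvantage in vitro. Before claiming instability, add back the whole native leader, both intact and with its AUGs mutated. Transfect these alongside your original and compare protein and RNA. A recovered band at similar RNA levels implicates your construct design. Evidence across genes is sparse, so treat this as a possibility to test.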